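Spare capacity hides damage. That's what I take from today's reading on yeast peroxisomes, compartments that receive some of their proteins on a reusable carrier, Pex7. Cells have so much carrier that a transport mutant still delivers cargo normally. With about tenfold less, wild type copes and the mutant fails. More generally, whenever a process needs only part of what is available, its success can't show that the rest is there.

Now for my own task.

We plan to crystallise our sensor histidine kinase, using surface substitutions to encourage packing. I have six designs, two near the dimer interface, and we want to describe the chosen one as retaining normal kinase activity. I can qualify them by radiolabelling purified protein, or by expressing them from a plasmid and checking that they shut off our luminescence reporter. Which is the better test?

Shutting off the light is my equivalent of delivering cargo, and kinase activity is the thing in surplus. A design could lose much of it and still repress completely. I'd then present the structure of an impaired enzyme as that of a healthy one.

The yeast fix suggests turning expression down, but I don't know that this would expose weak kinases, and it would still leave me inferring a rate from light.

Radiolabelling it is. The claim needs autophosphorylation measured directly, and neither a strong Western band nor more reporter wells would supply that. I'll incubate equal amounts of each design and wild type with [γ-32P]ATP, including a negative control with alanine at the phosphoaccepting histidine. I'll sample before labelling levels off, correct the gel signal by Coomassie staining, and do three repeats. Only designs with slopes inside the spread of wild-type preparations will go into crystal trays.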